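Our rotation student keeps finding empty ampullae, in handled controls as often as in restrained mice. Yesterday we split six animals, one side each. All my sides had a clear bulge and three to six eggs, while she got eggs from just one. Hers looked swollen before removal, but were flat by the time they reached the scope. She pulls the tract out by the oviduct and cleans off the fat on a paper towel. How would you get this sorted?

She is most likely rupturing the ampulla during removal and losing the eggs on the towel. Your split comparison rules out the mice and timing, and a bulge that disappears on the way to the scope points to handling. Pulling can tear the thin wall, and paper then wicks away the fluid and sticky cumulus mass.

I'd change both habits at once:

1. Hold the uterine horn near its tip, never the oviduct, and snip the supporting membrane so that nothing is under tension.
2. Cut through the fat above the ovary, then through the horn below the forceps, and lift everything out as one piece.
3. Put it straight into a drop of M2, using one drop per side so any escaped eggs can still be counted.
4. Find the bulge under the scope before trimming, and remove only the fat that blocks the view.
5. Steady the tissue by the uterine stump and nick the ampulla with a fine needle, watching the cumulus mass come out.

Demonstrate once, then split three or four animals that are already due for collection, alternating left and right. Watch her work, and check the bulge in the animal, on arrival in the dish and after trimming. If it collapses during removal, she is still stretching or pinching it. If it collapses during trimming, she is cutting too close. Whenever one is flat, search the drop before discarding it, because free cumulus masses confirm a rupture and rescue the count.

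If she still loses them, have her do the removal under the dissecting scope and practise on surplus culled females while you collect the study samples. She's ready once her ampullae consistently arrive intact and her totals are close to yours over several mice, as individual sides naturally differ.

Exclude her earlier counts from both groups, including the nonzero ones, since those may be partial. If the ovaries were fixed, counting fresh corpora lutea in serial sections could still recover the ovulation data.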